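Does everything in a total deserve its label? In maize leaves given labelled carbon dioxide, the share of malate eventually labelled is often called the photosynthetic pool. It is really an upper bound, probably because unrelated pools slowly acquire label too.

Likewise, all the protein in a purified enzyme preparation is often called enzyme. For proteins that fold poorly, misfolded molecules probably join the count, making each molecule seem slower. In both cases, the named component is overstated.

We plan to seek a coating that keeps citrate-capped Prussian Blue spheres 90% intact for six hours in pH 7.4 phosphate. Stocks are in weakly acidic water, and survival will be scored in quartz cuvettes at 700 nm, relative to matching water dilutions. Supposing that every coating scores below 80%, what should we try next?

Before making more coatings, ask what the shortfall contains, since any second source of fading inflates the apparent damage.

- **The total:** labelled malate, protein, or lost absorbance.
- **The target:** photosynthetic malate, active enzyme, or destroyed particles.
- **The suspected addition:** slow pools, misfolded molecules, or a spectral response to pH.

Albumin-coated cubes show such a response. Going from water to pH 7.4 blue-shifts their band and cuts it by about 20% in seconds, reversibly and without destroying them. If these spheres behave similarly, even a perfect coating would fail.

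Repeat the screen, dividing each blank-corrected reading by that same sample's absorbance within a minute of entering buffer. Don't apply a fixed 20% correction. Also bring a freshly mixed aliquot back to the stock's pH, allowing for dilution. Recovery would support a reversible shift, while a shortfall would suggest real loss.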